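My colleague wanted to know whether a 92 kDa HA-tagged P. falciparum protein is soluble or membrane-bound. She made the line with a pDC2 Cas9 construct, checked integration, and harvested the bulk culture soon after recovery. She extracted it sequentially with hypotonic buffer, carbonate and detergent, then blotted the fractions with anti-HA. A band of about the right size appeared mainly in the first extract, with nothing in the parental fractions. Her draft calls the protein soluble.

**Review**

The blot shows that something bearing HA is soluble, but it could be the editing enzyme. Cas9 from these constructs is often 3xHA-tagged and may still be present in recovered cultures. Besides its 168 kDa form, it can yield a band close to 95 kDa, thought to be a breakdown product although this is unproven. Neither parental fractions nor an integration check can distinguish that band from hers.

She should consult the construct map and look at the top of her membrane. If Cas9 carries HA, she should fractionate a stage-matched line that makes the same Cas9 but has no tagged target, making sure its 168 kDa band is detectable. Corresponding fractions from all three lines belong side by side on a long gel.

A resolved band unique to her line can be scored as the target. Anti-Cas9 probing and plasmid PCR add support, though the antibody may not recognise every fragment. If the bands coincide, she should repeat the extraction with a confirmed Cas9-free clone or another tag. The solubility claim should wait until then.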